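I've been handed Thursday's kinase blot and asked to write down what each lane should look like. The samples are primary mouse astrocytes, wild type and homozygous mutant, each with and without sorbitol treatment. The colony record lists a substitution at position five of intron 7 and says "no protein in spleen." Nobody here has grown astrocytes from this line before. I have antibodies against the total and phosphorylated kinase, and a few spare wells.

A lane shows protein when the cells make enough translatable message, and a donor altered at position five may still supply some. The coding exons are all there, so I can't copy the spleen result into my astrocyte prediction. I'll put down a total-kinase band, perhaps weaker, in both mutant lanes. That remains an expectation until tested, so my spare wells need validated deletion astrocytes, treated and untreated. If the band disappears only in those, the mutant retains protein. An empty phospho blot wouldn't settle it, since the kinase could be present but unphosphorylated.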